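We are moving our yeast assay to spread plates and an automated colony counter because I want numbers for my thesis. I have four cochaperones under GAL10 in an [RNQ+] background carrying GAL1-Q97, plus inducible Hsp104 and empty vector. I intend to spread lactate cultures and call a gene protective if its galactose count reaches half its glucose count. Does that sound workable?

That cutoff could reject even Hsp104. With both genes first induced on the agar, Q97 can aggregate before protection develops, so only a small minority of cells may form colonies.

Grow fresh, independent transformants from one stock in selective lactate at 30°C, then give part of each culture a night in selective 2% galactose. Equalize densities and spread tenfold dilutions of the induced and uninduced portions on both selective sugars.

Judge mainly the induced portions, seeking abundant, reproducible galactose growth beyond equally treated vector. Report both counts along with any ratio, because overnight killing also lowers the glucose count. Keep the low counts from the lactate portions as well. A repeated excess over vector supports suppression, probably through gradual loss of Rnq1 seeds.

This advice rests on limited, qualitative spotting evidence, so calibrate your format first, adjusting induction until Hsp104 plates well and vector stays inhibited. Avoid extended passaging. Finally, retransform positives and check Q97 expression to exclude escapers, and compare soluble with pelleted Rnq1.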